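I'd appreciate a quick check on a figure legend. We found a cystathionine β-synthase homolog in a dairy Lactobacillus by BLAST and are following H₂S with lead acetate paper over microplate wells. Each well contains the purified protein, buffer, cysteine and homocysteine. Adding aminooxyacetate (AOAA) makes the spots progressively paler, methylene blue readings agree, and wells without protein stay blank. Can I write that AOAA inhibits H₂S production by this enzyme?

Spots like these reflect the sulfide produced minus any that is consumed. In whole bacteria, AOAA can darken them, probably by inhibiting cysteine synthases that consume sulfide while another enzyme keeps making it. Your wells contain one purified protein and no O-acetylserine, so that sink is absent and the ordinary reading holds. Yes, write that AOAA inhibits the enzyme's H₂S production. Subtract the blank from methylene blue readings taken while the reaction is linear, divide each treated rate by the untreated rate, and plot that fraction against AOAA concentration.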